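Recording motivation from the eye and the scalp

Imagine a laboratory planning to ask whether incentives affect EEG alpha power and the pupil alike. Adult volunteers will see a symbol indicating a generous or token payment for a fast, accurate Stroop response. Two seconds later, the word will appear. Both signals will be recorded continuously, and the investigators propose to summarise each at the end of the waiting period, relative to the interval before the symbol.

Giving two signals the same window and baseline does not ensure a fair comparison. In this task, pupil size before the target, referred to a pre-cue baseline, fails to distinguish the rewards. The pupil does respond, by dilating more steeply around the target when the payment is generous. Any EEG effect could thus be mistaken for a dissociation between brain and eye.

Sound measurement begins with the display. The symbols should be equal in brightness, and ink colours should be distributed evenly over payments, to prevent light responses from masquerading as motivation. Payment should remain tied to performance, because rewards given by chance have at most a small effect on slope.

The central step is to form a mean pupil trace for every volunteer at each payment, with word onset as time zero. Fit p = a + bt by least squares over −700 to +300 ms, and submit the two values of b per volunteer to a paired comparison.

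Next, shorten the window to end at zero and fit the same data again. An effect that remains cannot have been caused by the word, and the longer window stands. An effect requiring the later samples should be called preparation only once the targets are confirmed to match. Where their brightness differs, the first option is to stop around +200 ms, although how much this helps remains to be established.

The steeper slope most likely reflects preparatory effort, but arousal over high stakes is also possible. Nor need its advantage arise from rate as such: size within 50 ms of onset shows the effect when the preceding 500 ms serves as baseline.

The laboratory should therefore score alpha power as planned and set its reward effect beside the reward effect on pupil slope.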